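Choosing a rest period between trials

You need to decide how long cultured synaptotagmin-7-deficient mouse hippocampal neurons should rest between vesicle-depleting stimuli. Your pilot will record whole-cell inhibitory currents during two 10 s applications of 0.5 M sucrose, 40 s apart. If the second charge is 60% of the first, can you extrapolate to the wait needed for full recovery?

Check the recording first. In these neurons, access resistance between pipette and cell roughly doubles between applications. Theory predicts understated recovery, and hence an overlong wait, though by an uncertain amount.

Before each application, measure resistance as a 5 mV step divided by its peak capacitive current, with pipette capacitance cancelled. Multiply each sucrose current by its uncompensated resistance. Extrapolate only if both voltage errors are negligible beside the gap between holding and reversal potentials. Otherwise, call 60% relative recovery, and choose the rest period by imaging refilling in unpatched cells.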